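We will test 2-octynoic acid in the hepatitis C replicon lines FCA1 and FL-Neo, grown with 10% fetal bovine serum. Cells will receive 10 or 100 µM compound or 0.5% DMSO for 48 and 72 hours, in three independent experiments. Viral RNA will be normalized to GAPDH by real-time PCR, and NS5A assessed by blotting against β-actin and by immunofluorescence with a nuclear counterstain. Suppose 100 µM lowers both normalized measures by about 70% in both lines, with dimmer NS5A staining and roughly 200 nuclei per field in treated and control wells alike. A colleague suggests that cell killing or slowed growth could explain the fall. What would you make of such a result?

Let's start with what killing would look like. If the compound destroyed enough cells to account for a 70% fall, we would expect about 60 nuclei per field against 200 in controls, and we see 200 in both. Losing cells also removes GAPDH and β-actin along with the viral material, so it would not by itself lower either ratio. Dimmer NS5A staining points the same way without relying on a housekeeping gene: the cells are there, and each holds less viral protein.

Slowed growth deserves a closer look, because replicon levels do fall when these cells stop dividing. But with a doubling time of roughly a day to a day and a half, arrest for 48 to 72 hours should leave us with half as many cells or fewer. Could controls have reached confluence and let the treated wells catch up? That could hide a modest delay, but both groups would then be crowded, and the controls would have stopped growing earlier, which would tend to lower their replicon levels and shrink the difference. A growth effect too slight to show in the counts is an unlikely source of a threefold drop in two lines.

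We might also ask whether the cells are attached but too sick to make RNA and protein. To explain the result, that injury would have to deplete viral products much more than host products while leaving cell accumulation intact for two to three days. That is a poor fit for general toxicity.

So we would read this as a real reduction of about 70% in replicon RNA and NS5A per cell at 100 µM, with neither killing nor slowed growth a plausible main cause. We can report antiviral activity in both lines, showing the nuclear counts alongside it. Whether the compound acts on a viral protein or through a host pathway remains open.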